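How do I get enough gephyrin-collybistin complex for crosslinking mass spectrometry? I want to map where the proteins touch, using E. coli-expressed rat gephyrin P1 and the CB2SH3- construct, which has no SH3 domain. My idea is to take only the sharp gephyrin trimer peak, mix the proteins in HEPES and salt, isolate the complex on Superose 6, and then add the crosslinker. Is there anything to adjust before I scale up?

Adjust your gephyrin cut, or you'll have no complex peak to collect. Trimers need lipid to assemble detectably with CB2SH3-. The higher oligomers ahead of them, at roughly 1.2 MDa apparent mass, assemble without it, so don't bin those as aggregate.

Incubate 1.5 nmol of higher oligomers with 1.5 nmol of collybistin in 90 µL for 30 minutes on ice, then run the column at 4°C. You'll get more by adding 1.5 nmol of Folch fraction I in dodecyl maltoside micelles, with 0.01% of the detergent in the running buffer. Folch also brings trimers up to about the yield of lipid-free oligomers.

The complex comes out in the void, which tells you nothing reliable about stoichiometry. Check on a gel that both proteins are there, and that neither gives a comparable void peak alone under matching conditions.

Other concentrations are uncharted, so scale up by repeating this reaction. Crosslink the lipid-free oligomer complex if you get enough, and add Folch if you need more.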